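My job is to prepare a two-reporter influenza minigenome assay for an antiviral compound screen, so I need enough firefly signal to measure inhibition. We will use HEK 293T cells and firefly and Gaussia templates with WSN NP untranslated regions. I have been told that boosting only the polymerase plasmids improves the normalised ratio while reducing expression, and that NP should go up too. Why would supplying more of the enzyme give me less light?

The cause is unsettled. Polymerase copies NP-coated templates, and longer RNAs bind more NP, so extra polymerase may leave NP scarce and hurt the long firefly template most.

The effect itself is clear in these cells. Polymerase alone lowers raw output, especially firefly, while the ratio moves towards balance, which would leave my compounds less signal to inhibit. Increasing polymerase and NP together raises firefly.

I will therefore titrate all four plasmids together at constant total DNA and screen at the dose giving the strongest raw firefly in untreated, co-transfected wells.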